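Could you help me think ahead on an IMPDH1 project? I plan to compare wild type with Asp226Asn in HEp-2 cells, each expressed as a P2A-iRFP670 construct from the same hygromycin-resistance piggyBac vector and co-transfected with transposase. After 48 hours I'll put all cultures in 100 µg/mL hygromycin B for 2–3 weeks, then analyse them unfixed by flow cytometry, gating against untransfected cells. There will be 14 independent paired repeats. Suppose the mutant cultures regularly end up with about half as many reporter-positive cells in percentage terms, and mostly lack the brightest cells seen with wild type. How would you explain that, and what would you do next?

The likeliest explanation is that Asp226Asn IMPDH1 imposes a dose-dependent fitness cost. Cells making a lot of it divide more slowly or die, leaving cultures enriched for resistant cells that express little or none. I would next follow that loss over time and test whether it needs enzyme activity.

The missing bright cells are the best clue, because P2A ties reporter production to IMPDH1 production. A recurring difference across 14 pairs is also hard to blame on transfection variation.

Could hygromycin stress be creating the difference? Both cultures get the same dose and resistance cassette, and the brightest cells generally carry more copies or more active insertions, so they should be the best protected. Antibiotic killing would preferentially remove low expressers, whereas you would be losing high ones. Selection is therefore an unlikely cause, and I would keep it as planned.

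Run flow at 48 hours and then weekly. Similar starting distributions followed by erosion of the mutant's bright tail would support counterselection. Sort brightness-matched cells early and measure division and annexin V staining to distinguish slow growth from death.

For mechanism, residue 226 lies in the regulatory Bateman domain, so impaired feedback by GDP and GTP is a good candidate. Measure GTP and ATP, stain for IMPDH filaments, and add the inactivating Cys331Ala substitution to both constructs. If that restores the bright mutant population, excess catalytic activity is the probable cause.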